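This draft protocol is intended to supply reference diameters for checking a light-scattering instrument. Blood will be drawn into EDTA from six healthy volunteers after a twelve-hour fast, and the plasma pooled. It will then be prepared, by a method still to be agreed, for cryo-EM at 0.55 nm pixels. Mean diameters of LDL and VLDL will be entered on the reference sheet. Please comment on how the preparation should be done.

Chylomicrons from a recent meal would be most people's first objection, and the fast deals with them. My comment concerns using a projection as a standard when the specimen is full of material other than the targets. Signals from every depth land on the same pixels, so a multitude of tiny components can conceal the lesser targets and leave a sample biased toward the greater.

In this pool, proteins would conceal LDL much more than VLDL. The sheet would rest on doubtful LDL outlines, any combined mean would be too high, and a sound instrument might be failed for disagreeing.

Neither quick cleanup yields an LDL standard. Plasma kept on a 100 kDa filter remains too rich in protein after washing, giving discernible VLDL and occasional small vesicles but only putative LDL. A 35 nm size exclusion column gets rid of the background while also depleting LDL. I suggest the following.

1. Divide the pool into two portions.
2. Pass the first through the 35 nm column, and measure VLDL as filled spheres of roughly 30–80 nm, excluding anything with a bilayer.
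3. Pilot density ultracentrifugation on the second, exchange the LDL into buffer, and confirm that its outlines are distinct.
4. Image both at −5 µm defocus and about 32 electrons/Å², and check Hough circle diameters against manual measurements for each.
5. List the two means separately, and run those same fractions on the light-scattering instrument.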